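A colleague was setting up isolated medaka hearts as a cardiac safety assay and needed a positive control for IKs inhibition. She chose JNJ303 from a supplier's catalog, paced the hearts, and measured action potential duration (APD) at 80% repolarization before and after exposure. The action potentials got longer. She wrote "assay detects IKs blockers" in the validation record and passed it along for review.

Withhold that claim until you have shown that the drug widens APD80 − APD25 relative to vehicle and prolongs APD80 more during steady IKr block with E4031. Removing IKs should slow late repolarization and matter more once IKr is gone. Longer action potentials alone prove little, because JNJ303 also produces them in zebrafish while scarcely inhibiting that fish's Kv7.1/KCNE1. Medaka may differ, so confirm block of its own channel by voltage clamp. If the delay is early and E4031 does not amplify it, your positive control is probably reporting another target.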